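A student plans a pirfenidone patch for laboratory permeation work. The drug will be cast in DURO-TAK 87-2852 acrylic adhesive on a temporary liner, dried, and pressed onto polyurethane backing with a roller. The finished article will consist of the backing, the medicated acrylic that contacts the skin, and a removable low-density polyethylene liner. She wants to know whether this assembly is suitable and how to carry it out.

**Question 1. When does pressing finished layers together cause trouble in a pirfenidone patch?**

It causes trouble when a separately prepared layer of Liveo MG 7-9850 silicone adhesive is pressed, or laminated, onto the DURO-TAK 87-2852 drug layer. That bond is weak, and the silicone stays behind as the rest of the patch is pulled away. Such patches are made by spreading liquid silicone on the dried acrylic and curing it in place, using over 10 mg/cm² for a 20-minute cure at 80 °C.

**Question 2. Does the student's design contain that weak joint?**

It does not. Her acrylic touches the skin itself, so there is no silicone adhesive layer to leave behind. She has only two joints to make. One is between dried acrylic and polyurethane, for which lamination is the right technique. The acrylic is a pressure-sensitive adhesive and grips the backing when rolled against it. The other is between the acrylic and the protective liner, which is meant to come off before use. Sharing a drug and an acrylic with the troublesome design gives her no reason to change either step.

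**Question 3. How should she make the patches?**

She should laminate as planned, in this order.

1. Cast the mixture of pirfenidone and acrylic in an even layer on the temporary liner.
2. Dry it in an oven rated for solvents, first at 30 °C for 10 minutes and then at 60 °C for 30 minutes. The drug remains active after drying.
3. Lay the polyurethane against the exposed acrylic and roll it down smoothly, working from one edge to keep air out.
4. Leave the assembly for at least 24 hours.
5. Take off the temporary liner and roll on the polyethylene one.
6. Cut the patches to size and begin the permeation work.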